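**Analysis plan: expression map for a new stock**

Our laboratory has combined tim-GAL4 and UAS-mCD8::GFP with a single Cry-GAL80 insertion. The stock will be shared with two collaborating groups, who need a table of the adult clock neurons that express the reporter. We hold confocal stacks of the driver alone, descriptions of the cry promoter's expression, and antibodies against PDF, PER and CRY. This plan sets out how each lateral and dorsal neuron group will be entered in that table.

Fill in the table from co-stained brains of this exact genotype, imaged beside siblings without GAL80. Crossing off every reportedly cry-expressing group can overstate repression, because a cell needs enough GAL80 to bind its GAL4.

Begin with a forecast. Expect loss where CRY protein is detectable and the driver is moderate, and retention where CRY is undetectable. Flag the most strongly driven cells as possible survivors. Then identify each group by antibody and score GFP in its fibres as well as its cell bodies, since counts alone can miss one lost neuron. If a survivor must be excluded, add another GAL80 copy or a GAL80 specific to it, and reimage. Collaborators should interpret their experiments using the observed table.

The PDF-positive s-LNvs deserve particular attention. Under DvPdf-GAL4 they stay labelled with one Cry-GAL80 copy despite containing CRY, whereas the fifth s-LNv and CRY-positive LNd switch off. That qualitative finding applies to one pairing, so it tells us where to look without settling the answer for tim-GAL4.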